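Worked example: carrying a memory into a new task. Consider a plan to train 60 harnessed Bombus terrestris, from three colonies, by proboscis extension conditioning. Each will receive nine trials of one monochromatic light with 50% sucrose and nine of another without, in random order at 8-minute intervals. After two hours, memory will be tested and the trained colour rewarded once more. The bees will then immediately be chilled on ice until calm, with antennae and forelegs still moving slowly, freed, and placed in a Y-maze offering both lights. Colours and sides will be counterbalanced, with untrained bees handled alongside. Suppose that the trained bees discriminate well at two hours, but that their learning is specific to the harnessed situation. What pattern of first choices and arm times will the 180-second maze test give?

Proboscis conditioning teaches a restrained bee that one light predicts sucrose. The maze asks whether that association also guides approach when the bee moves freely. Chilling between the tasks can disrupt memory, but mainly in the first minutes after learning. Here it might erase the benefit of the last reward, but the memory from the eighteen training trials has had two hours to consolidate, and the cooling is light. It is therefore unlikely to hide any transfer.

Because the learning is specific to the harness, the trained bees should choose as though they had never been trained. About half will first enter the arm showing their rewarded colour, and on average they will spend similar amounts of the 180 seconds in the rewarded-colour and unrewarded-colour arms. Any innate preference for one wavelength or side should appear in the untrained bees too, and counterbalancing will cancel it when choices are pooled by rewarded colour. Both first choices and arm times will thus sit near 50:50, despite good discrimination in the harness.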